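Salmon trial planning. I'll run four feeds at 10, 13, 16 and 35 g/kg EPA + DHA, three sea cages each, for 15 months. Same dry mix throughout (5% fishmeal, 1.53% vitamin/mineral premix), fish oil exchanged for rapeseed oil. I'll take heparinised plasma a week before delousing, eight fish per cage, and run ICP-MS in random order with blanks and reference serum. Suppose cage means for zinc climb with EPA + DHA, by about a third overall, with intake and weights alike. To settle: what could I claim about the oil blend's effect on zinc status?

Let's first ask whether the oil brings zinc with it. Adding 25 g/kg EPA + DHA means swapping roughly 150 g of oil per kilogram of feed. At a few milligrams of zinc per kilogram of oil, we add under 1 mg, against roughly 100–200 mg from a typical supplemented dry mix. With intake and growth alike, neither supply nor growth dilution explains a third.

Could sampling do it? Salmon plasma carries roughly 10–20 mg/L, so our rise is several mg/L. Tube contamination is typically tenths of that unit or less, and would have to track diet. Random order handles drift, and we sample before delousing stress.

Then we compare pools. Plasma holds roughly 1% of body zinc, so altered carrier proteins or inflammation could shift it without a matching change in stores. Still, after 15 months, a graded response in equally grown fish most likely reflects a sustained difference in zinc handling.

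We can therefore claim that replacing rapeseed oil with fish oil raised zinc status, as indexed by plasma, by about a third at similar zinc intake. We should credit the blend, since other lipids change alongside EPA + DHA. Claiming greater absorption or stores would need whole-body or vertebral zinc.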